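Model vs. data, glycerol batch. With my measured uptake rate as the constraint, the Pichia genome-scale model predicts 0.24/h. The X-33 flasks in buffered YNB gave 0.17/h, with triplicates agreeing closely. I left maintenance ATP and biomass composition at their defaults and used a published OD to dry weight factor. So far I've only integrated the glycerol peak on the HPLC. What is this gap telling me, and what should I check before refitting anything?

The gap most likely means the model turns glycerol into biomass more efficiently than your cells do, or that the uptake rate you gave it is too high. Tight triplicates won't reveal a shared bias. I would check these in order:

- The OD factor is the first suspect, because it varies between spectrophotometers. It leaves your growth rate untouched, but underestimating biomass by about 30% would inflate specific uptake enough to explain everything. Dry and weigh triplicate washed samples of 10 to 20 mg each.
- Carbon may be leaving as byproducts. Reopen your chromatograms and look for arabitol, acetate, ethanol and pyruvate, then constrain any secretion you find.
- X-33 has a partly defective His4 and grows more slowly without histidine, which the model ignores. This could contribute if glycerol uptake doesn't fall in step. Remeasure both rates with 40 mg/L histidine in preculture and flask. If that helps, keep it and allow histidine uptake in the model, capped at biomass demand.
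- The flasks may be limited by oxygen or falling pH. Confirm that both rates come from the same exponential window, check the final pH, and repeat in baffled flasks at 10% fill if the log plot bends.
- The defaults may not suit your conditions, although maintenance alone would need a large increase to close this gap.

The quickest discriminator is yield based on your own dry weights. If it matches the model's, the conversion was the problem. If it remains low without byproducts, even with histidine, measure biomass protein and carbohydrate, then fit maintenance, ideally from several chemostat dilution rates, since one batch rate cannot separate its growth and non-growth terms.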